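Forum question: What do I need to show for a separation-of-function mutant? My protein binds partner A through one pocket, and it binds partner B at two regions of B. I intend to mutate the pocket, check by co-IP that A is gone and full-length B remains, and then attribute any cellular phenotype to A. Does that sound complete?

Best answer: You could end up blaming A for something caused by a damaged contact with B. One of B's two regions can keep it in the precipitate after the other has let go.

Add versions of B lacking one binding region at a time. Test wild type and mutant together, using your exact phenotyping constructs, matched inputs and comparable expression. Wild type must pull down each version for the test to count. If the mutant does equally well, favor A. If it loses either truncation, treat the phenotype as confounded.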